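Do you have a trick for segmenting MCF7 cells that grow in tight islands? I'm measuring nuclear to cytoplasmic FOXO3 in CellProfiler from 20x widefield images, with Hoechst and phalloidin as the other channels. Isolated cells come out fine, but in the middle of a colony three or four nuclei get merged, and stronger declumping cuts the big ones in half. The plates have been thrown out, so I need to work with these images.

I'd segment the Hoechst channel with StarDist's pretrained fluorescent nuclei model, which handles touching nuclei of mixed sizes much better than watershed declumping. You can keep the measurements in CellProfiler.

1. Run StarDist in Fiji or through the RunStarDist plugin, starting with the defaults. If large nuclei split, downsample twofold and resize the labels back with nearest-neighbor interpolation. Cellpose is the better alternative for irregular or lobed nuclei.

2. If you used Fiji, save the label images and load them as Objects in NamesAndTypes. Check the outlines on about ten fields, including your worst colonies and both controls, then keep the settings fixed.

3. Sample the cytoplasm with a ring, since phalloidin boundaries are unreliable inside islands. Expand the nuclei by about two and five pixels using Distance-N in IdentifySecondaryObjects, then subtract the smaller from the larger with IdentifyTertiaryObjects. Mask the ring with thresholded phalloidin to exclude empty background.

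4. Shrink the nuclei by a pixel or two for the nuclear measurement. Correct the FOXO3 illumination, subtract background and take the ratio of median intensities, dropping cells with almost no ring left.

If you can't install anything, try Shape for both declumping and dividing lines in IdentifyPrimaryObjects, and set the minimum distance between maxima manually, starting near one nuclear radius. You can also use two passes: segment gently, keep objects with high solidity (try above 0.9), then mask those out and declump the remainder aggressively. That protects the big single nuclei.

Where nuclei really lie on top of one another, no method will separate their signals in a single widefield plane. Exclude those patches by a fixed rule, or fall back on a ratio per colony from pooled nuclear and cytoplasmic masks, which needs no declumping.

Do compare isolated, edge and interior cells separately. Crowding can affect both FOXO3 localization and out-of-focus light, so a treatment that changes colony size could look like translocation.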